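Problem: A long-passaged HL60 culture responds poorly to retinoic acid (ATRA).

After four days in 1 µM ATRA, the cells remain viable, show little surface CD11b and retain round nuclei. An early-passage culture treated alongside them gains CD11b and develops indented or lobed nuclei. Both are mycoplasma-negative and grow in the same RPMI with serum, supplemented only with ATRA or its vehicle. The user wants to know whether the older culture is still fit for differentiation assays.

The standard check is surface CD11b supported by morphology, and its weakness is that a treatment can suppress both without stopping differentiation. This happens during continuous exposure to the prenylation inhibitor L-778,123, probably in part because vesicle transport is impaired. In that setting, the verdict comes from granulocytic mRNAs, confirmed by surface markers and respiratory burst after the drug is removed at 24 hours.

Here the medium contains no such compound, and the same reagents work on early-passage cells. Nothing points to drug interference with the readouts, so use the standard check and accept its result.

1. Seed both passages from actively growing cultures at equal density, because overcrowding can weaken the response.
2. Give each passage either 1 µM ATRA or matched vehicle. Use one ATRA aliquot and protect it from light.
3. Harvest all four cultures on Day 4, and count viable cells.
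4. Block Fc receptors, then stain with anti-CD11b and a viability dye. Include a negative staining control for each culture.
5. Acquire all samples with identical settings. Gate on live singlets, and record median fluorescence and the positive fraction.
6. Compare each ATRA sample with its own vehicle control. This comparison matters most, because baseline staining can drift with passage.
7. Prepare stained cytospins and score nuclear shape without knowing the sample identities.
8. Repeat with independently seeded cultures to establish that the difference exceeds normal variation.

If the older cells repeatedly show little CD11b induction and remain immature in appearance while the early passage responds, conclude that they differentiate poorly. Loss of responsiveness is a familiar consequence of prolonged HL60 culture. Retire them, expand an early vial, and set a passage limit for future work. A transcript panel and washout cultures are unnecessary for this decision.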